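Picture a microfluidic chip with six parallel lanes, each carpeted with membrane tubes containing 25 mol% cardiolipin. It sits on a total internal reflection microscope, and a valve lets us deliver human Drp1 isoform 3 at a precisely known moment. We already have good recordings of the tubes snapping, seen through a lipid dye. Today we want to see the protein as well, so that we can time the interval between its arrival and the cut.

Most of you would put Alexa 488 maleimide on the cysteines, dilute with unlabeled protein, and check that tubes still snap. They probably would. But which molecules cut them? A tenfold dye excess for an hour at room temperature gives only about one dye per monomer, yet practically wipes out lipid-stimulated GTPase activity. The dark protein can do the whole job while you time the wrong molecules.

So make the probe prove itself alone.

First, prepare alternatives and check that they stay soluble and unaggregated. BODIPY-FL iodoacetamide can keep stimulation, though basal activity rises, perhaps from aggregation, and severing is unproven. Or attach monomeric EGFP, accepting some damage at either end. Don't rely on rescue of knockout cells, where adaptors may help a poor construct along.

Second, run pure probe and wild type in separate reactions. Use 1 µM protein and 1 mM GTP at 37 °C, in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Do this with and without 100 µM lipid, supplied as 100 nm liposomes of 25:75 cardiolipin:DOPC, and follow phosphate with malachite green. Divide the rate with lipid by the rate without. If you get about one, drop that probe. Look at the raw rates too.

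Third, give the probe ten minutes by itself in a lane, wash, and make sure it has bound.

Fourth, film a probe that passed both tests. You could use 0.5 µM C-terminal fusion plus 0.5 µM unlabeled Drp1, in that buffer with 1 mM GTP at 25 °C. That ratio works, though it may not be the best.

Finally, count the fraction cut in the lipid channel against an unlabeled lane, matching radii. If cutting suffers, use a smaller share of probe, but inspect your tubes first. Without adaptors you need about 20 mol% cardiolipin, and fission weakens above a 200 nm radius and stops above 250 nm.

Different groups get different answers, even about which end to tag, so check all this on your chip.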